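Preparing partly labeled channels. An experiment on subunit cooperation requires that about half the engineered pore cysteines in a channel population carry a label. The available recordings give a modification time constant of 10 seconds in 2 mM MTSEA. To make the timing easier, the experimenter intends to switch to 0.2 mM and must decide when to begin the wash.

Proportional scaling predicts a 100-second time constant and risks heavy overlabeling. Millimolar reagent can be nearly saturating, perhaps because the cysteine is exposed only slowly, so tenfold dilution may merely double τ. The planned half-labeling would then run almost to completion. Since this behavior is not established for most sites, measure τ at 2 and 0.1 mM at the working pH. Fit τ = a + b/C, where C is concentration and the intercept a is free. Calculate τ at 0.2 mM, wash at 0.69τ, and verify the extent of labeling.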